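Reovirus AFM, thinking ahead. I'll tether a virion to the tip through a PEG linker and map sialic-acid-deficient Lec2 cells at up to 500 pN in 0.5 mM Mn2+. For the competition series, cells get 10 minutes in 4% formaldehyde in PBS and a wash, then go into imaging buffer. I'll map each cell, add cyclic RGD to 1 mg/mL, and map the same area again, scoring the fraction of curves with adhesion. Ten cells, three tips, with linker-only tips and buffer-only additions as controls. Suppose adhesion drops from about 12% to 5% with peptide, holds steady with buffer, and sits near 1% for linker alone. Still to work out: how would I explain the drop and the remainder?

Lec2 cells largely remove sialic acid binding from the picture, and Mn2+ favours the high-affinity conformation of integrins. Reovirus carries integrin-binding motifs on its λ2 protein, including RGD, so soluble cyclic RGD should compete with the tethered virion for RGD-binding integrins.

Could formaldehyde have produced the drop by modifying those integrins? Fixation and washing are finished before the first map, so the 12% and the 5% come from the same already-fixed surface. Any binding lost to fixation is missing from both numbers. To mimic competition, the damage would have to progress between maps, and it would then appear after buffer addition too. That control holds steady, which also argues against tip wear or disturbance from adding liquid. Fixation may influence the absolute frequency, but it does not explain the change with peptide.

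Linker-only tips put the background near 1%, leaving about 11 percentage points that depend on the virion. The peptide removes 7 of these, or roughly two thirds, and about 4 remain. I'll calculate these differences for each cell and check that they agree across the three tips.

For a cyclic RGD of roughly 600 Da, 1 mg/mL is between 1 and 2 mM, which should nearly saturate the integrins that bind it well. Too little peptide is therefore an unlikely explanation for most of the remainder. More likely contributors are integrins that this peptide blocks poorly, other surface molecules and nonspecific capsid contacts, which a bare linker cannot reproduce. Adhesion frequency alone will not apportion those.

I would explain the drop as competitive blocking of virion binding to RGD-recognizing integrins, accounting for about two thirds of virus-dependent adhesion under these conditions. The remaining 5% comprises about 1% tip and linker background and about 4% virion adhesion that this peptide does not block.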